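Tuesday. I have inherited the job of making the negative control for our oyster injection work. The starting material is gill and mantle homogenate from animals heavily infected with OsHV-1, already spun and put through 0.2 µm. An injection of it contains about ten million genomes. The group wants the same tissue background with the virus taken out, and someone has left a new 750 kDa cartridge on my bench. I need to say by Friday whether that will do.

On size alone it should, but the rating is nominal. Around a twentieth of this virus can cross such a cartridge, some of it infectious. That would leave half a million genomes per injection, plausibly enough to saturate mortality. My control could be as deadly as the homogenate.

I'll ask for a 500 kDa cartridge and let the oysters decide whether its permeate is acceptable. After concentrating tenfold, I'll bring both fractions back to the original volume with virus-free seawater. Then I'll multiply each qPCR concentration by the injection volume to see what an animal actually gets. SYBR Gold counts can suggest whether the signal comes from particles, though phages will light up too.

The deciding check is survival of susceptible oysters given permeate, alongside retentate, feed and seawater groups. Until then, any qPCR signal means I handle it as infectious. If it kills, I'll refilter or drop to 300 kDa, probably losing more protein. Support for 500 kDa is limited, especially with undepleted homogenate, and even full survival won't prove zero virus.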